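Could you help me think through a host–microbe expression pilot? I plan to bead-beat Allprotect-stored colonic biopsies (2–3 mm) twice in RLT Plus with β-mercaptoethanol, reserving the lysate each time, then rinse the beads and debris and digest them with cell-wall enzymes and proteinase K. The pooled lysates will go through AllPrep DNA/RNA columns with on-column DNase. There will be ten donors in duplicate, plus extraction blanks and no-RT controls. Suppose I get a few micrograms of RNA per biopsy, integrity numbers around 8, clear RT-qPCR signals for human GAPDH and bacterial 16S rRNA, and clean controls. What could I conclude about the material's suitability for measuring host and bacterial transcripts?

I'll follow the RNA out of the biopsy. Allprotect stabilises it, then bead beating releases most host RNA and much bacterial RNA into guanidine and β-mercaptoethanol. Those lysates are reserved, so they stay protected.

Could tissue ribonucleases revive when I rinse the debris? Most have already been denatured and removed, and proteinase K attacks the remainder. Only the residual RNA is exposed, much of it inside tough cells until digestion. Extensive damage to the pool wouldn't give integrity numbers around 8, although those mainly describe host RNA and could hide losses in this small fraction.

After pooling, DNA stays on the first column or is digested, as the no-RT controls support. With binding conditions maintained, the RNA column retains messenger and ribosomal RNA, losing mostly species under about 200 nucleotides.

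At detection, I have to ask what 16S represents. It is roughly thousands of times more abundant than a typical bacterial message, so a clear signal doesn't guarantee that rare targets will be measurable.

I'd conclude that the extraction works, giving good RNA for host expression and amplifiable bacterial RNA. I'd keep the protocol and proceed, trying the intended bacterial mRNA targets to establish their sensitivity in this overwhelmingly human material.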